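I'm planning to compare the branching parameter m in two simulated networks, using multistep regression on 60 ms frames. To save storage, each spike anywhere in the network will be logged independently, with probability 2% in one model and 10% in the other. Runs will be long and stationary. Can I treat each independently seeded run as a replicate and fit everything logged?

Your groups are sampled unequally, which matters whenever sampling contributes to the score. A brain-image smoothing method, for instance, can win an accuracy contest merely by averaging fewer voxels.

For m, the trouble needs slow frames together with a fixed subset of neurons. Calcium imaging has both, so animals with fewer recorded cells can read falsely low, especially below about 100.

Your logger misses spikes at random across the whole network, which is exactly the sampling that the estimator tolerates. It changes the height of the regression curve while preserving the decay that gives m. Keep every logged spike, fit one m per run, and compare the models with runs as replicates.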